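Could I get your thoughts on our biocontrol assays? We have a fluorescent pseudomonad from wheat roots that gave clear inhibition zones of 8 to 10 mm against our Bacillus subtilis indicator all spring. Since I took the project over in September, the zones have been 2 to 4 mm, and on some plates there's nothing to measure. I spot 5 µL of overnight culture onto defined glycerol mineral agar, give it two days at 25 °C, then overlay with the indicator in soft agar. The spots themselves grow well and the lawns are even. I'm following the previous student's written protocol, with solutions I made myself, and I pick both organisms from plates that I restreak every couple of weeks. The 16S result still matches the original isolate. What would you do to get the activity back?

I'd first suspect that your medium contains more available iron than your predecessor's. Zones on defined agar often come from siderophores starving the indicator, and a fresh iron solution can deliver much more than an old, precipitated one. That would suppress the zones while leaving growth healthy. The other strong candidate is a gacS or gacA mutant selected by restreaking, which loses antibiotic production but keeps the same 16S.

1. Revive both organisms from the earliest freezer stocks. Ask the previous student about the iron solution, water and agar brand they actually used.

2. Pour your agar with no added iron, a tenth of the usual amount, the usual amount, and an extra 50 µM. Spot the frozen and current producers on each in triplicate, keeping plates at 20 mL because depth affects zone size. Check them under long-wave UV before overlaying.

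3. If both give fluorescent halos and large zones at low iron, adopt the level that works best. Dispense it from 10 mM FeCl3 in 10 mM HCl so the dose stays consistent. If fluorescence is weak even without added iron, try purer agar and acid-washed glassware.

4. If only the frozen producer works, discard the current line and start from the freezer each week. Skim milk agar is a handy check, since Gac mutants usually lose their clearing halo. Without a frozen stock, screen colonies from your oldest plate this way, then assay and freeze the positives.

5. Overlay a duplicate set with the revived indicator. If only that gives zones, replace your working Bacillus. Fix its density too, starting around OD 0.01 in the soft agar, as heavy lawns shrink zones.

If nothing restores activity, try three or four days before overlaying, and swap in any surviving spring reagents one at a time. Should iron prove responsible, test against your target pathogen early, because inhibition on roots may also depend on iron availability.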